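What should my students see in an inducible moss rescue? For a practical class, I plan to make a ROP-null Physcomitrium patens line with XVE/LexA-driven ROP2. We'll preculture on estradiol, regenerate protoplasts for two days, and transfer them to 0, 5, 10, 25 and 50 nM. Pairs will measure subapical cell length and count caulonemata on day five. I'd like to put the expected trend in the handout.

Best answer: Your treatments cover just one decade, chosen before the line's sensitivity is known. A series like that can look thorough while lying entirely on a flat part of the response, in which case every treated sample tells the same story.

ROP2 rescue can be finished before your first dose. Partial polarity can return at 0.02 nM, occasional tip growth at 0.2, some caulonemata at 0.4 and almost normal growth at 0.9. Your students could well see round null cells beside four matching plates, and decide that dosage is irrelevant. Lines differ greatly, though, and no one knows why.

Before writing the handout, try your line at those four low doses, adding 0, 0.07, 0.6 and 5 nM. Pour a 1 µM plate too, since some lines need that much, and work through 1 nM to 1 µM if it raises expression or rescue. Select the class doses by cell shape and caulonemata, as RT-qPCR struggles at 0.4 nM and below. If growth stays poor, compare expression with the whole wild-type ROP family before raising the dose, because either a shortfall or an excess can be responsible.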